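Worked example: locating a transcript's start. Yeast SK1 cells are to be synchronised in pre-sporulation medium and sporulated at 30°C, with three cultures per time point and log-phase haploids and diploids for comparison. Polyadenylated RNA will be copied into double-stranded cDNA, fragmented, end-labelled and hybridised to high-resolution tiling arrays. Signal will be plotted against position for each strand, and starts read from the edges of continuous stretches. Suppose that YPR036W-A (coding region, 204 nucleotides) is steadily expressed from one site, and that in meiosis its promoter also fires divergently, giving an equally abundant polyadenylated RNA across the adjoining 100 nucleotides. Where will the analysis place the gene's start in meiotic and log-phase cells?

It helps to follow each RNA through to the array. The gene's mRNA runs downstream from its usual start, while the meiotic RNA runs the other way, on the opposite strand, across the adjoining 100 nucleotides upstream. A strand-specific preparation would put them on separate plots. Here, however, both become double-stranded cDNA, and both strands are end-labelled. Each RNA therefore lights up probes for both strands, and plotting those separately cannot restore its direction.

That matters because probes report local abundance without showing whether neighbouring sequences belong to one molecule. The divergent RNA abuts the mRNA and is equally abundant, so there should be little step in intensity between them. It is also polyadenylated, so it will survive the selection. The two will look like one continuous stretch on either strand.

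Could the short RNA simply be missed? Cleanup losses could weaken its signal, but 100 nucleotides spans many probes on a high-resolution array, and at equal abundance most of it would have to be lost for the stretch to vanish. A slight dip at the junction is also unlikely to be read as a separate transcript.

The analysis will place the log-phase start at the true site, within probe resolution, in both haploids and diploids. In meiotic cells it will place the start about 100 nucleotides too far upstream, at what is really the divergent RNA's 3′ end. You would see an apparent meiosis-specific 5′ extension although the gene's start never moved. To distinguish them, use strand-specific RNA sequencing or label only first-strand cDNA made with actinomycin D. Gene-specific 5′ RACE should show the same start in both conditions.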